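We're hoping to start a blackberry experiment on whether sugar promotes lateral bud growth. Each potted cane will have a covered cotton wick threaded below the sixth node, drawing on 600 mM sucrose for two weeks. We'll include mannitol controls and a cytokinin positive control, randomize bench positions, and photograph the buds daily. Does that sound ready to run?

One part gives me pause: a syrupy feed has to creep through fabric before it enters the plant. Fabric offers plenty of surface for drying, and material that comes out of solution there is missing from the dose.

In rose, wicks carrying 300 mM sugar or more can develop crystals even when protected, probably for that reason. I can only suspect the same in your setup, as humidity and sealing may shift the limit, but the cotton and sugar are unchanged. Your dilute cytokinin could arrive perfectly well while the sucrose lagged, giving a convincing but false impression that only the hormone matters.

Before starting, pilot rachis feeding at the full 600 mM. Cut the leaf at the target node back to two basal leaflets and immediately dip the cut stalk into a supported tube. If your variety has too little rachis, try the petiole. Keep the end immersed, and recut 0.5 cm after a week. Run a few wicks alongside and inspect them for crystals. Tubes feeding the cut stalks should lose more weight than an evaporation blank through both weeks. If they do, adopt that route for the sucrose and its mannitol control.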